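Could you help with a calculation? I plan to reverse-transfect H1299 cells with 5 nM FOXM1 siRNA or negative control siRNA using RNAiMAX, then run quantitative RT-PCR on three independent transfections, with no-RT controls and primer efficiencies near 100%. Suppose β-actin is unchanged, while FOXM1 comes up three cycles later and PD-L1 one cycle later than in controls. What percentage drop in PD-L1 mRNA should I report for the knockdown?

With β-actin unchanged and efficiencies near 100%, PD-L1 has a ΔΔCt of 1, so its relative expression is 2⁻¹ = 0.5. FOXM1 falls to 2⁻³ = 0.125, a knockdown of about 88%.

Could the siRNA be lowering PD-L1 through an unintended target? Using 5 nM limits that risk without removing it, so you would want a second siRNA or a rescue before claiming that FOXM1 regulates PD-L1. That concerns the mechanism, though, and the size of the measured drop is the same either way.

Report a 50% reduction in PD-L1 mRNA with FOXM1 siRNA relative to control siRNA, with a confidence interval calculated from the three transfections' ΔΔCt values.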